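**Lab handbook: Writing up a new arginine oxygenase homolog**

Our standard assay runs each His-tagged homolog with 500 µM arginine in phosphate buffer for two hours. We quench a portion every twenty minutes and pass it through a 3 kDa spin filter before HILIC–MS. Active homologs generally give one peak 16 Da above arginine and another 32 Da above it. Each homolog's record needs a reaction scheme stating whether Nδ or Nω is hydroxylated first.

1. Add internal standard and inject each filtrate after an identical, brief wait. Nδ,Nω-dihydroxyarginine (+32) can turn back into monohydroxyarginine (+16) in the vial, so the lighter peak need not represent an earlier step.
2. Resolve the +16 signal using MS/MS fragments matched to standards, because one peak can hide both isomers.
3. **Leave the same filtrates at room temperature and rerun them after six hours, a day and a week.** This is the essential step, since anything rising as +32 falls is being made without enzyme. Our usual blank has no +32 to lose.
4. Fit calibrated +32 concentrations to D(t) = D₀exp(−kt), and calculate f as isomer gained per D lost. Compare f·k·∫D dt for assay and workup with the fresh reading, because slow decay may explain little. Treat this as approximate, since quenching can change the rate.
5. Test each isomer as substrate and sample the first minutes. The case for breakdown rests on sparse evidence, and homologs may differ.
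6. Draw suspected breakdown with a dashed arrow labeled as proposed, so readers can distinguish it from demonstrated catalysis.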